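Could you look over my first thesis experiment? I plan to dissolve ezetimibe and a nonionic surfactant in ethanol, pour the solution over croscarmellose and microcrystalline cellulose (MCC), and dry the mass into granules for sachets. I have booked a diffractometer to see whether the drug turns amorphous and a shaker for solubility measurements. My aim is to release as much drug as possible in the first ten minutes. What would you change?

Dry the solution onto croscarmellose alone, sieve, and then blend in the MCC. That doubles early release over your route, which is slower than a plain dry blend. My bet is that drying with MCC embeds the drug in cellulose. Your planned measurements would miss the slowdown, since with enough surfactant both routes give mostly amorphous drug of similar solubility.

Labs using different drugs get different rankings, so compare both routes, matched in composition and sieve fraction, with a dry blend. Measure dissolution in triplicate at 10 and 45 minutes. Add MCC last unless something simpler keeps up.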